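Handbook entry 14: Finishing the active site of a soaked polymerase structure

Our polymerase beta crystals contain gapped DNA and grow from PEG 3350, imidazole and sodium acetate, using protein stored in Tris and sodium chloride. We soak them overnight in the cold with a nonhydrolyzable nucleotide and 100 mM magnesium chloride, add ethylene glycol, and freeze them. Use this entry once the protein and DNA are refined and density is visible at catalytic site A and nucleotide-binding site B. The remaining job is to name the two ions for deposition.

1. Write down the cations in every solution, because these define the candidates. Crystals grown in concentrated calcium can keep it as the main ion at site A after a day in magnesium, even when site B has exchanged, and they need a calcium/magnesium model first. Our solutions supply only sodium and magnesium as metals. There is no calcium to retain, so the ordinary assignment applies.

2. Place magnesium in both sites. It is abundant in the soak and is the enzyme's normal cofactor.

3. Refine each site's occupancy separately, with an upper limit of one, because the sites need not fill equally. Keep each B-factor near those of the coordinating atoms, since occupancy and B-factor can compensate for each other. Repeat from another starting occupancy to confirm convergence.

4. Loosen the distance restraints and measure the contacts, because tight restraints simply return the distances you supplied. Roughly octahedral coordination with oxygens near 2.1 Å supports magnesium. Distances of about 2.3-2.5 Å point to sodium in these crystals, and intermediate values may reflect a mixture.

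5. Inspect the difference map to confirm that the model accounts for the scattering. Magnesium and sodium ions both have 10 electrons, so a flat map suits either and geometry must decide between them. If site A has no convincing density, leave it empty.

6. Look at the anomalous map if the data provide one. Neither light ion should give an appreciable peak, although a blank site is informative only when sulfur or phosphorus peaks are visible.

7. Deposit magnesium wherever the contacts are short and no excess scattering remains, or sodium where the geometry calls for it. Describe the occupancies as approximate, because they depend on how the B-factors were treated.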